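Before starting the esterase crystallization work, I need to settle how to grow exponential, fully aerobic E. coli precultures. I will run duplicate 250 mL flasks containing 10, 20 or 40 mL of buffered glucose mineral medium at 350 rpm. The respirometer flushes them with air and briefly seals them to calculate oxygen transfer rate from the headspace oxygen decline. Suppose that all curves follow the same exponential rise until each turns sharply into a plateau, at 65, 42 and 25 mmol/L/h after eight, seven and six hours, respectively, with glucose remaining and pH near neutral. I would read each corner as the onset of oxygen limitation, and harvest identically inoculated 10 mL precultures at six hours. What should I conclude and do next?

I want to know whether anything besides oxygen supply could produce these corners. Glucose exhaustion would make respiration fall, and glucose remains anyway. Acidification could slow growth, but the pH is near neutral.

A shortage of phosphate or a trace metal is a better rival, since it can flatten respiration with sugar left over. Yet every flask has the same medium and follows the same initial curve, so a nutrient should run short at about the same time and the same rate per litre in all of them. An accumulating inhibitor should behave similarly. Instead, the ceiling rises from 25 to 42 to 65 mmol/L/h as the fill shrinks, just as I expect when more surface is available per volume.

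Could the instrument be making the ceiling? Multiplying by volume gives 0.65, 0.84 and 1.0 mmol/h for the 10, 20 and 40 mL flasks, so there is no common maximum uptake that would suggest saturation. Sealing does lower headspace oxygen, but each flask holds about two millimoles, and a few minutes would consume only a few percent. That could nudge a plateau without creating it. The fill series already separates oxygen limitation from these alternatives.

Now I need to see whether six hours is early enough. Because the curves coincide before their corners, the 10 mL culture will then be consuming about 25 mmol/L/h, under 40% of its capacity. The rise from 25 to 65 over two hours implies a doubling time near an hour and a half, leaving more than one doubling in hand. The corner at six hours belongs only to the 40 mL flask. If oxygen were already restricting growth before the corners, I would also expect the different fills to separate earlier, and they do not.

I am confident that the corners mark the onset of oxygen limitation. I will grow the 10 mL precultures with the same flasks, medium, inoculum and shaking, harvest them at six hours, and get on with the esterase work.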